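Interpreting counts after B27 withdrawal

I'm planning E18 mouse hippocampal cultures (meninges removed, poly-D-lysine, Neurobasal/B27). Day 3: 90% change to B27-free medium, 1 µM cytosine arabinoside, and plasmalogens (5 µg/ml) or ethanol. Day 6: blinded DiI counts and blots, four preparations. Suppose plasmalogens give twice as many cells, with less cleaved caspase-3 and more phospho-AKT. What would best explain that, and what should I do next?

My first question is what the extra cells are, since DiI labels glia as well as neurons. But E18 hippocampal cultures in Neurobasal, with meninges removed, start out mostly neuronal, and cytosine arabinoside restrains division. A small glial minority would have to expand roughly tenfold in three days to double the total, which I find implausible.

I also wonder what is killing the controls. Removing B27 takes away insulin and antioxidants, and cytosine arabinoside can itself stress neurons. At 1 µM that contribution is probably modest, and both groups receive it, so it affects how I describe the insult without undermining the comparison.

Then there is phospho-AKT, which could be higher simply because healthier cells maintain their signalling. That is plausible enough that I wouldn't yet call it the cause.

My best explanation is that plasmalogens keep neurons alive by reducing apoptosis after B27 withdrawal, with AKT as a candidate mediator. Next I'd add a PI3K inhibitor and, separately, an AKT inhibitor to both plasmalogen and ethanol groups, at doses that leave enough control cells to count. I'd also measure phospho-AKT against total AKT within the first hours, before cell loss, and include MAP2 staining to confirm identity.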